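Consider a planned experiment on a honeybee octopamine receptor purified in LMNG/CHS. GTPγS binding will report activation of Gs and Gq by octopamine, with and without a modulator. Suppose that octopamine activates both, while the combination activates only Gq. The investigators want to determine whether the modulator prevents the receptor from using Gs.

Answering yes immediately would assign to the modulator a loss that may also require detergent. Each signal is a function of two variables, S(ligands, environment), and this design varies only the first. Thus S(pair, detergent) = 0 does not imply S(pair, lipid) = 0. For truncated human mGlu5, VU0424465 plus glutamate activates Gs in bicelles but not in LMNG/CHS.

The second variable must therefore change too. For the bee receptor, try 12% DMPC:CHAPSO bicelles at 2.8:1 first, confirm that octopamine still works, and repeat the whole comparison before claiming exclusion.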